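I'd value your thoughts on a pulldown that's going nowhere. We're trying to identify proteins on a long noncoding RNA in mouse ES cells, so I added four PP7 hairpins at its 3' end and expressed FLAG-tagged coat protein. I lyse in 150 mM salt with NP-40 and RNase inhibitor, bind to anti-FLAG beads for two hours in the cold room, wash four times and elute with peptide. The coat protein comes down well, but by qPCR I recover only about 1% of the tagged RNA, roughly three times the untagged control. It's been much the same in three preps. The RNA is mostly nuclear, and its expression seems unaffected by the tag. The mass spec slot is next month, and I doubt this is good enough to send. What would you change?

My best bet is that the RNA never gets into your lysate. NP-40 at 150 mM salt leaves much chromatin-associated RNA in the pellet, while free coat protein comes down happily. I would hold off sending this.

Run one small prep, measuring RNA in whole cells, pellet, cleared lysate, flow-through, beads and eluate, with amplicons near the 5' end and beside the tag.

1. If it is in the pellet, isolate nuclei, extract with 300 to 400 mM salt, DNase and gentle sonication, then dilute to 150 mM for binding.
2. If it is in the flow-through, excess free coat protein may be filling the beads, so lower its expression or add beads. Check that the main isoform actually contains the hairpins.
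3. If only the tag end is recovered, the RNA is breaking. Shear less and bind for 30 to 60 minutes.
4. If it stays on the beads, repeat the peptide elution or digest on the beads.

As a rough target, I would want 10% recovery and at least twentyfold enrichment over untagged cells expressing the same coat protein, then submit triplicates of both.

If two weeks brings no improvement, switch to UV crosslinking and biotinylated antisense capture (RAP-MS), which tolerates harsh extraction. Order probes and expand cells now, since it can require hundreds of millions.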